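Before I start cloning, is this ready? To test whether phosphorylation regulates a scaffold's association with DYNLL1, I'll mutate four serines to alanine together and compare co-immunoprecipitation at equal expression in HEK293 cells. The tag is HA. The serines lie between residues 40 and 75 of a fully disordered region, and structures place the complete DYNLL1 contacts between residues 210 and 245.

Clustered substitutions in a region that also binds a partner can be misleading, since lost contacts get mistaken for lost regulation. That requires a mutated residue to be part of what the partner touches. It probably happens in 53BP1, where changing a serine five residues before a DYNLL1 anchor weakens binding and adds to a defect in the second motif.

Your nearest serine is 135 residues from the mapped contacts, with no fold to disrupt. Both the anchors and their bound flanks therefore stay as they are. Go ahead with the single four-alanine construct, and compare it with wild type just as you describe.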